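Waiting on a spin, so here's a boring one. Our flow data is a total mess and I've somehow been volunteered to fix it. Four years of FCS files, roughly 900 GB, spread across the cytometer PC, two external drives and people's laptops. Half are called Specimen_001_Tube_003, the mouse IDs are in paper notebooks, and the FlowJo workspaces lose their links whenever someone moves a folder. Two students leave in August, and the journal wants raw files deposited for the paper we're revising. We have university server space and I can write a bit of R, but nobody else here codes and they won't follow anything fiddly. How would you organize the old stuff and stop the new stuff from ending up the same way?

Copy everything untouched to backed-up server space first, then make that archive read-only.

- Do the paper next, while the students are here. Have them link files to mouse IDs, scan their notebooks and export FlowJo ACS bundles, then deposit wherever the journal accepts, such as Zenodo.
- Index the rest with flowCore's read.FCSheader, using checksums to find duplicates. Don't rename old files, as that breaks links, and annotate only experiments people still need.
- For new work, provide one template folder, named by date, initials and experiment, holding the FCS files, workspace and a sample sheet. Move it only as a whole.
- Schedule nightly copies from the cytometer PC.

Then ask for just one habit, typing the mouse ID into the tube name before recording, so it stays inside the file.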